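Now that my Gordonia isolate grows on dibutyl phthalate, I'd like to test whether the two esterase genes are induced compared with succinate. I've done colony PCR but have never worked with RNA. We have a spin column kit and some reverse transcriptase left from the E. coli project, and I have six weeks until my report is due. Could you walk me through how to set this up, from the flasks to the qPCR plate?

Grow four independent cultures per substrate in the same mineral medium, using washed succinate precultures and roughly 2 mM dibutyl phthalate or 10 mM succinate. Harvest in mid-exponential phase, timed from a pilot curve (use protein if droplets disturb the OD). Mix 5 mL with two volumes of RNAprotect Bacteria, leave five minutes, pellet and freeze at −80 °C.

Lysis is the main hurdle, because Gordonia's waxy envelope resists E. coli protocols and calls for far more lysozyme. Resuspend about 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme, without detergent, for one hour at 37 °C, then add the kit's lysis buffer. Stay with columns, as TRIzol can recover RNA poorly after this treatment. Try spare stabilized pellets from both substrates first, since kits and isolates differ. If yields are low, bead beat in lysis buffer with 0.1 mm beads for three 45 second bursts, icing between them. Use gloves and RNase-free plastics, finish the column protocol, and treat with DNase. Aim for an A260/280 near 2 and two sharp rRNA bands.

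Reverse transcribe 500 ng with random hexamers, including no-RT controls. Design 80 to 150 bp amplicons for both esterases and two references, such as gyrB and sigA, and confirm 90 to 110% efficiency by dilution series.

Run duplicate SYBR reactions with 300 nM primers and 2 µL of tenfold diluted cDNA for 40 cycles, annealing at 60 °C, with water controls and melt curves. Calculate fold changes by ΔΔCq and do statistics on the ΔCq values.

Order primers and lysozyme now, practise extraction and test the old reverse transcriptase in weeks one and two, and run the experiment in weeks three and four. That leaves two for repeats and writing.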